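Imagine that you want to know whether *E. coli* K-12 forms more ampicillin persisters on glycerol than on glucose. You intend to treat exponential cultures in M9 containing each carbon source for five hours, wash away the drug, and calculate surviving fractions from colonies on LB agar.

**1. What does this comparison assume?**

It assumes that survivors from both media form colonies equally well. In one uropathogenic strain, LB recovers only about a fiftieth of ampicillin survivors from M9-glucose, yet matches imaging when 80 g/L α-methylglucoside is present. A modest protective effect then looks enormous. Whether K-12 behaves similarly needs testing.

**2. Does slower growth on glycerol make plating safe?**

You cannot assume so. That dose of α-methylglucoside slows growth but also adds about 0.4 M solute, which might protect cells osmotically.

**3. How should you count?**

Use most probable number (MPN) alongside plates, before and after treatment. Pass 50 µL of washed cells through successive 450 µL wells of matching drug-free M9, in triplicate. Limit evaporation and allow several hours plus about 28 doublings, which takes longer on glycerol. Read the growth pattern from an MPN table, and settle any pretreatment mismatch first. Report MPN for both carbon sources unless treated plate counts lie within about fivefold of it in each.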